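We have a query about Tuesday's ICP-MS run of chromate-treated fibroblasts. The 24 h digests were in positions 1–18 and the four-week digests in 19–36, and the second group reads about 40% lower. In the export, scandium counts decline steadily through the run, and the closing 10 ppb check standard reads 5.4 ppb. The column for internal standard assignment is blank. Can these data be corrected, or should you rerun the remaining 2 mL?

They can probably be corrected, because scandium was recorded but apparently never applied. The closing standard recovered only 54%, and the four-week digests ran last, so drift could explain much or all of the 40% difference.

Assign scandium as the internal standard for chromium and reprocess the whole batch, including blanks and calibration standards. Use scandium acquired in the same gas mode, and confirm that every solution received the same amount. In a spreadsheet, you can divide chromium counts by scandium counts and rebuild the calibration from those ratios.

The closing check is the quickest test. If its scandium is also about 54% of the starting value, it should correct to between 9 and 11 ppb. If it does, any intermediate checks pass, and scandium declines smoothly without a step at position 19, the corrected comparison is reasonable. Check your lab's internal standard limits, though, since many methods require at least 60 to 70% recovery.

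I would rerun if the check still fails, if scandium falls outside those limits, or if this is a key result for publication. First inspect the cones, nebulizer and pump tubing, since deposits or a partial blockage commonly cause a steady decline. Then retune, recalibrate and randomize both groups together, with a check standard and blank every ten samples.

Your 2 mL may allow only one undiluted measurement, so keep it until you have reprocessed. If chromium is comfortably above the quantification limit, dilute 0.5 mL to 2.5 mL, matching the acid to your standards. That reduces the matrix load and leaves enough for another attempt.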